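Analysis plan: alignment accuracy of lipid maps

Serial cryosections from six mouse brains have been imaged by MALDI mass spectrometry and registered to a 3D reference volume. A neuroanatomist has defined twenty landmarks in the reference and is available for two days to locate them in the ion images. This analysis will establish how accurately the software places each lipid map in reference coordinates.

We will test both the neuroanatomist and the software on reference slices given known distortions and ion-like contrast. Landmark distances on real images may mostly reflect her own error, and repeated marking cannot expose a consistently wrong choice.

She will mark the unregistered synthetic stack blind, and registration settings will stay fixed. We will separately report annotator error (her truly mapped marks versus the reference landmarks), algorithm error (true landmark positions under estimated versus true mapping), and combined error (her software-mapped marks versus the landmarks). Real distances will be labelled combined, and simulated algorithm error optimistic.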